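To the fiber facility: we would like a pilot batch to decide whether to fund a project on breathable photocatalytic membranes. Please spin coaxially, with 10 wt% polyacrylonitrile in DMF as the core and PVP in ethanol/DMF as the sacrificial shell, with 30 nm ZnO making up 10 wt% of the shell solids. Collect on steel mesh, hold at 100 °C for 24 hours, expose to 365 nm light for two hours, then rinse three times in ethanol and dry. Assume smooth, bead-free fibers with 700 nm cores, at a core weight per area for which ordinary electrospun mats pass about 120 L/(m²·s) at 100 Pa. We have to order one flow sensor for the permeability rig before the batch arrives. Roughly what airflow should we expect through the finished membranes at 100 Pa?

If the shell washes away, I am left with 700 nm PAN fibers at a weight that ordinarily passes 120 L/(m²·s), so I need to ask whether the processing changes the pores. Holding at 100 °C brings PAN near its glass transition, but it will not melt, and the mesh should limit shrinkage. An open mesh adds little resistance itself. Any retained 30 nm ZnO will roughen the fibers without filling pores that are typically microns across.

My real doubt is whether the PVP still dissolves. If it crosslinked, it could swell in ethanol and dry into films between fibers, cutting the flow severely. Thermal crosslinking usually needs about 150 °C or more, however, and PVP barely absorbs at 365 nm. ZnO does absorb there and can generate radicals, so I cannot dismiss that route. But at typical densities of 5.6 g/cm³ for ZnO and 1.2 for PVP, it occupies only about 2% of the shell volume. In a dry shell, radicals should act mostly near the particles, and in air they cut chains as well as link them. Some bound PVP is plausible, but that does not justify forecasting a sealed membrane.

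That leaves the rinsing. Ethanol dissolves PVP and leaves PAN intact, and three rinses should remove most of the soluble shell. Capillary forces during drying can bundle fibers and compact the mat, so I lean slightly below the ordinary value.

I would expect roughly 100 L/(m²·s) at 100 Pa, with moderate confidence that it falls within a factor of two. Assuming a 20 cm² test area, that is 12 L/min. Since you get only one sensor and residual PVP is a risk on the low side, order one with a wide range, about 0.2 to 40 L/min for that area.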